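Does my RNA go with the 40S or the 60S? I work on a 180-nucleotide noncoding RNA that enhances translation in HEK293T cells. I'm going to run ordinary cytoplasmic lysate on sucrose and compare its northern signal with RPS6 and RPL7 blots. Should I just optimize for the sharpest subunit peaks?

Optimize retention of your RNA first, because native gradients can leave a ribosome-associated RNA above both subunits. Try 0, 0.5, 1 and 2% formaldehyde on the cells, deliberately exceeding the usual doses. Stay unfixed if it already follows a subunit. Otherwise, live with wider peaks and pick the mildest dose that approaches maximal retention and still lyses well. Probe an unrelated cytoplasmic small RNA of comparable abundance too, and cut the dose if it shifts equally. Assign a subunit from fixed samples once an unfixed aptamer pulldown recovers its proteins above the aptamer-only background.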